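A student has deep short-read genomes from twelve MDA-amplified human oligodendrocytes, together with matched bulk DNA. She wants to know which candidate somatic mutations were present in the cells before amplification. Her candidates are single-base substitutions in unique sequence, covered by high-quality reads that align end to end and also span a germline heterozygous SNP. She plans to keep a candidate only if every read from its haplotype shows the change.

Keep the requirement for complete agreement, as she planned.

**1. When would that requirement be too strict?**

It is too strict for deletions in short reads. A read crossing the junction can be misplaced or wrongly clipped and then counted as reference. Insisting on agreement loses roughly 30% of real deletions, which justifies forgiving one such read.

**2. Which detail settles her case?**

Her variants are substitutions in reads that align uniquely along their whole length. There is no junction for the aligner to mishandle, and each read reports the base directly. A confident reference base on the candidate's haplotype is therefore evidence of an artifact, such as a copying error during amplification. Forgiving it would mostly admit false calls.

**3. How should she proceed?**

She should group reads by SNP allele and keep adequately supported candidates that appear in all reads of one haplotype and none of the other. She should then remove variants found in bulk, drop sites with uninformative bulk coverage, and apply her normal error control to each cell.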